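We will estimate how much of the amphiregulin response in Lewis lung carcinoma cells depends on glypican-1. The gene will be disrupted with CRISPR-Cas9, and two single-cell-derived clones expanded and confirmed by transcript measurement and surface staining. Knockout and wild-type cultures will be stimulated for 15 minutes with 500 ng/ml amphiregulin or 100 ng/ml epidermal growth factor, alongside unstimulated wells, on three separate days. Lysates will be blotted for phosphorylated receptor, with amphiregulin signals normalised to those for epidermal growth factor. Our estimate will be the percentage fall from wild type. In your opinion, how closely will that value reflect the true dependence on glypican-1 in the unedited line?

Cloning or off-target editing could alter signalling independently of glypican-1. However, the likeliest changes, in receptor abundance or general responsiveness, would affect both ligands and largely cancel on normalisation to epidermal growth factor. Measuring receptor phosphorylation at 15 minutes also bypasses most downstream variation. A misleading result would require an amphiregulin-selective change, such as altered heparan sulfate synthesis, and this is unlikely to arise similarly by chance in two independent clones. Subtract unstimulated signals and report each clone separately, so that any disagreement is visible. With concordant clones, the percentage fall should be a reasonable estimate of glypican-1 dependence in the unedited line at this dose, within the precision of blotting.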